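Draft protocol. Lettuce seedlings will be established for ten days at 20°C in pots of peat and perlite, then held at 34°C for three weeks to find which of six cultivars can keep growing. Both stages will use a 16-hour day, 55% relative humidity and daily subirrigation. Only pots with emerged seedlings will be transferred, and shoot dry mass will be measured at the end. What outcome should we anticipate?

Comments. With lettuce, most readers will think of heat blocking germination, but these plants will have emerged before they are warmed.

I would look at the single humidity figure used for two very different temperatures. The same percentage removes water much faster in hot air than in cool, so injury credited to heat can include injury from drying. Watering helps only as fast as water can travel to the evaporating surface.

Here the vapor pressure deficit would jump from about 1.1 to 2.4 kPa at transfer. I suspect that growth will understate heat tolerance, and that a useful cultivar could be discarded. Potted Arabidopsis needs at least 80% humidity to grow for weeks above about 32°C, probably because its roots otherwise fall behind. That is one laboratory's experience with another species, however, and it establishes neither a threshold nor a temperature limit for lettuce. A pilot should settle whether humidity matters here.

1. Divide seedlings of two cultivars between 55% and at least 80% humidity, both at 34°C, with identical light and irrigation.
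2. Log temperature and humidity at canopy height, rechecking the temperature once the humidifier is running.
3. Count new leaves and weigh the shoots after three weeks. If dry air is limiting, the humid plants should do clearly better.
4. If they do, screen all six cultivars in humid air, and state the humidity with any heat limit.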